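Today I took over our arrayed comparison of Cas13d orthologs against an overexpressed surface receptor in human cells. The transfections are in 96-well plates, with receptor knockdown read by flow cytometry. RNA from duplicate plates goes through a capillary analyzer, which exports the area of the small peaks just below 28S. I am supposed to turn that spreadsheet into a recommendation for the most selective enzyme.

These peaks arise when an activated enzyme cuts rRNA, apparently a habit of CasRx and its derivatives. Another ortholog can leave no peaks while disrupting hundreds of genes. Sorting or filtering on that column could therefore cost me the best candidate.

I'll add untargeted mCherry to a common backbone and read triplicates at 48 hours with fixed cytometer settings. Each enzyme's score will be its background-subtracted signal with the targeting guide over its own non-targeting signal. At matched knockdown, I want the score nearest one. Validation is sparse, so I'll check the finalists by RNA-seq.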